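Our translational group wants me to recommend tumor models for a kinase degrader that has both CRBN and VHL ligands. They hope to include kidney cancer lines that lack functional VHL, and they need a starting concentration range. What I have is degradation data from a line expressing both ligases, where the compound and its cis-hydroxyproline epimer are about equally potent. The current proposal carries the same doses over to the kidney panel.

Carrying the doses over treats the epimer as a preview of our compound without VHL. Yet the epimer is a different molecule, and cells may hold more of it. Its CRBN arm could then cover for the missing VHL activity. Our actual compound would get no such boost in the kidney lines, and we could underdose them badly.

So the recommendation has to rest on the actual compound in our present line and its VHL knockout, ideally in several clones. I'll measure kinase loss over time across a wide titration. The ratio DC50(knockout)/DC50(wild type), where DC50 is the dose for half-maximal degradation, gives a first estimate of how far to raise the range. Slower loss would call for later sampling too. Viability won't serve, because kinase inhibition alone can curb growth.

Alongside that, I'll compare CRBN occupancy for the two compounds in living cells and lysate, around the degradation readout time. If their IC50s agree in lysate but the epimer's is lower in living cells, exposure probably helped it. That explanation is only a possibility until measured, and the kidney doses stay provisional meanwhile.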